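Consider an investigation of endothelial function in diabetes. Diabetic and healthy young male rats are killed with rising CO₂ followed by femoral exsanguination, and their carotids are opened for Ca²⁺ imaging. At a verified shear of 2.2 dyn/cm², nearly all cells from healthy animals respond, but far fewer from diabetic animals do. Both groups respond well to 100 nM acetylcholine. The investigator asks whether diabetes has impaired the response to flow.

The natural first step is to compare the percentage of flow-responsive cells between groups, and here that is correct. Weak flow responses alongside normal acetylcholine responses can be an artefact of euthanasia with certain pentobarbital products, such as Pentoject, whose effect survives washing. These rats were killed with CO₂, so that cause is absent.

Calculate one percentage per rat for each stimulus, and report the group differences with confidence intervals. A clear reduction confined to flow supports impaired flow signalling in the diabetic arteries.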